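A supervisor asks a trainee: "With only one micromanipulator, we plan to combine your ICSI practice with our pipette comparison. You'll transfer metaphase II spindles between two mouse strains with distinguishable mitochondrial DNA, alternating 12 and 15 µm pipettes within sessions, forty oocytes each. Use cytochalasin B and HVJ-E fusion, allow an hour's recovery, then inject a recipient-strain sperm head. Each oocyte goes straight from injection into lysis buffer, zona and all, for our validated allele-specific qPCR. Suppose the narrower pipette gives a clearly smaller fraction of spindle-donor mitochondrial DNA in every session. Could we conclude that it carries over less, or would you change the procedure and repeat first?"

I need to know whether anything besides carryover could lower the donor fraction in the 12 µm group. My technique will improve with practice, and oocyte batches will vary, but alternating pipettes within sessions spreads both effects across the groups. Neither would favor the same pipette every time.

The readout is a fraction, so I should consider the recipient's contribution too. If the wider pipette also removes more cytoplasm during enucleation, it shrinks the denominator. But a karyoplast even 25 µm across holds only about 4% of the volume of a 75 µm oocyte, and the difference between pipettes would be less than that. This could shift the donor fraction by a few percent of its own value, too little to explain a clear separation. The sperm head and any retained polar body are recipient strain, so neither adds donor signal.

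Next is my inexpert ICSI. It could damage oocytes, perhaps more in one group, which would matter if I were selecting survivors or culturing embryos. Here every oocyte goes straight into lysis buffer, leaving no time for differential survival, replication or segregation. A little leakage at injection could add scatter, but the injection procedure is the same in both groups and normally avoids the spindle region, where the donor mitochondria arrive.

Fusion might also differ with karyoplast size. However, an unfused karyoplast stays under the zona, and I lyse the zona with everything inside it. Poorer fusion therefore cannot make the narrow pipette look cleaner, because the validated assay still counts the donor DNA it delivered.

I see little risk that the shared practice would create this result, and a narrower bore pinching off less cytoplasm explains it directly. I would keep the procedure and conclude, without repeating it first, that the 12 µm pipette carries over less donor mitochondrial DNA at transfer.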